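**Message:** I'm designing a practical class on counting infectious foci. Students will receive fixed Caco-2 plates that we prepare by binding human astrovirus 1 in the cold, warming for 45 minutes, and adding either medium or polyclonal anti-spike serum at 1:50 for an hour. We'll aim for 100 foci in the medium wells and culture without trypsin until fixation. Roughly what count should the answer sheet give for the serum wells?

**Reply:** Secondary spread might seem a threat to the counts, but without trypsin the progeny are poorly infectious.

The harder part is predicting when something becomes resistant to a treatment. Knowing when it moves out of apparent reach isn't enough, since the treatment may influence the very process being timed. You might reason that genome release is half complete by about 43 minutes, that uptake comes earlier, and that at least 50 foci must therefore survive. Students would probably find far fewer, and think that they had miscounted.

For astrovirus 1 in Caco-2 cells, half-escape from polyclonal serum takes roughly two hours. Even with a monoclonal it takes about one. Interference with entry already begun is a possible, unproven explanation. Expect well under 50, though no exact count can be predicted for your serum.

Before writing the sheet, prepare wells warmed for 0, 30, 60, 120, 180 and 240 minutes, with medium controls. Check that the first serum wells are virtually empty, and interpolate where survival reaches half. Make the class plates at that interval, with identical serum conditions, and they should give about 50.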